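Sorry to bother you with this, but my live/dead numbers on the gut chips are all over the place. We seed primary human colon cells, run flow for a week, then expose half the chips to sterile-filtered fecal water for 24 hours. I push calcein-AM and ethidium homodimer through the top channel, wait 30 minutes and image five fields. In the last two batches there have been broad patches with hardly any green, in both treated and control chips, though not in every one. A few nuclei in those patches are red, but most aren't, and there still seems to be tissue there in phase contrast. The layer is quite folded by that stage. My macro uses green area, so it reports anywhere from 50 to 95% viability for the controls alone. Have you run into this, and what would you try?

Those patches are probably alive but poorly stained. Folds and mucus restrict dye access, and colon cells can pump out calcein-AM, so green area is an unreliable measure of viability.

On a spare control chip, rinse gently with warm serum-free buffer and load both channels, adding Hoechst. Take z-stacks, since folds also leave the focal plane. If patches stay dark, restain with 1 µM elacridar. Greening suggests efflux, while weak Hoechst suggests poor access.

I'd switch the macro to ethidium-positive nuclei over total nuclei at preset positions, checking with a detergent-killed chip that ethidium reaches the folds. If counting is impractical, use effluent LDH and dextran permeability, with a fecal water blank. Save the effluent anyway, because dead cells wash away.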